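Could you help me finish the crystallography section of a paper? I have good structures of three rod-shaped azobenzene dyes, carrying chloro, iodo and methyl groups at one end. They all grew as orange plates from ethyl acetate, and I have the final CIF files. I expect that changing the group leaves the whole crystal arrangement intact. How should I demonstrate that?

Here is what I would do for each pair. First, give XPac the shared azobenzene atoms and display any 3-D construct it finds. Look for omitted molecules, since matching just alternate ones can earn that label.

Next, run Mercury's packing comparison with molecular differences allowed and the cluster raised to 30. Make sure it spans more than a double layer. Fifteen rods, the default, can agree within layers that are stacked differently.

Write "isostructural" when the construct covers every molecule and all 30 superimpose. Otherwise, describe only the part they share.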